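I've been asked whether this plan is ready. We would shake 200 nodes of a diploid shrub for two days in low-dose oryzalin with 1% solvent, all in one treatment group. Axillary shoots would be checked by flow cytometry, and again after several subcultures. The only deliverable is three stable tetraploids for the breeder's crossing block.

Nothing here separates the agent from its handling, so effects of the handling could pass as the agent's. I'm reminded of yeast with disturbed lipid synthesis, where spots of α-synuclein look specific until a harmless membrane-anchored protein forms them too. Likewise, shaking with solvent can give tetraploids and mixoploids unaided, so a low yield would overstate oryzalin's contribution if some of it were background.

But that error needs someone to be claiming a cause, and our breeder only wants plants. A stable tetraploid is equally useful whatever doubled it. I'll approve the plan without adding a solvent-only group, and hand over three lines that remain fully tetraploid at the second check.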